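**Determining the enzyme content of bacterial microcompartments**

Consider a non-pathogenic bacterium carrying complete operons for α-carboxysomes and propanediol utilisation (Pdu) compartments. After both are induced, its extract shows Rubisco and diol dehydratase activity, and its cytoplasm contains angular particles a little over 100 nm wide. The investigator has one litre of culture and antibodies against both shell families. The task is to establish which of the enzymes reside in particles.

Separate the culture into two portions before lysis, one for each compartment's established purification. Matching size suggests that one preparation should collect everything, yet each procedure can yield its own enzyme with no detectable activity from the other. Since the mechanism is unknown, follow both as written.

| Stage | Carboxysomes | Pdu compartments |
|---|---|---|
| Lysis | Sonicate in Tris-EDTA-magnesium-bicarbonate buffer with CelLytic B. | Shake in high-KCl propanediol buffer with B-PER II, lysozyme and DNase. |
| Clearing | Spin at 12,000 × g. | Spin at 12,000 × g. |
| Collection | Pellet at 47,000 × g. | Pellet at 20,000 × g. |
| Finishing | Band on 10–50% sucrose. | Wash, resuspend and clear. |

Measure both activities in both products, giving four results. Probe each with both antibodies and confirm intact particles by electron microscopy. Mixed shells with mostly distinct contents are expected, although assessing shared cargo requires two-colour cell imaging. Examine lysate and rejected fractions before declaring any enzyme unencapsulated.

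Evidence is limited to this pair in one host. Establish local selectivity by purifying single-operon strains each way.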